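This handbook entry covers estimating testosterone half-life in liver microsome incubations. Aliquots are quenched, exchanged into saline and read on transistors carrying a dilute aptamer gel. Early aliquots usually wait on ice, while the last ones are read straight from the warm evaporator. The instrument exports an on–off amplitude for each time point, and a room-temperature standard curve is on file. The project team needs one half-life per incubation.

The aliquots reach the gel at different temperatures, and that difference tracks incubation time. Aptamer responses can fade or change sign with temperature despite continued binding, so the filed curve could create a false decay.

1. Prepare at least three aptamer gels and matched nonspecific DNA controls. Uncharged steroids can register in saline, evidently because refolding alters capacitance, and the controls reveal unrelated effects.
2. Hold the gels at 21, 25 and 35 °C and your intended reading temperature, because refolding may differ at each. Evidence beyond cortisol aptamers is lacking, so measure your own pattern.
3. Obtain a steady blank at every setting, then apply increasing standards for 15 minutes each. Calculate R = ΔV − ΔV₀, retaining the sign to expose reversals.
4. Fit clear responses to R = Rmax·c/(KD + c), where c is free testosterone. Test extra temperatures near any null so that you can avoid it.
5. Bring every aliquot and gel to one strongly responding temperature. Convert readings with that temperature's curve, c = KD·R/(Rmax − R), before fitting the decay, so that all points share one scale.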